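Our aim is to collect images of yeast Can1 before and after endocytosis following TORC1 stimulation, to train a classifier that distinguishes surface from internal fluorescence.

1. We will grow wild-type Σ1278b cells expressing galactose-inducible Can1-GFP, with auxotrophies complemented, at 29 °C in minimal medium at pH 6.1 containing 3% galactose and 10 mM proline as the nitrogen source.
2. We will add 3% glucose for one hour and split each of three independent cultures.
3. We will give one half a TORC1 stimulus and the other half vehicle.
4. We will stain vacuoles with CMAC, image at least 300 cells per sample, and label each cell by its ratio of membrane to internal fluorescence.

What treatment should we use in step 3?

Growth on proline should keep TORC1 activity low and the Npr1 kinase active, which restrains the arrestin adaptors and leaves Can1 at the surface. The obvious stimulus in Σ1278b is ammonium, since it releases the Bul adaptors and efficiently clears the general permease Gap1. But I doubt that the recipe carries over to Can1. Its efficient removal through Art1 depends both on TORC1 freeing the adaptor and on the permease exposing a binding site as it transports its substrate. Ammonium supplies only the first, so I would expect much of the GFP to stay at the membrane, leaving the classifier short of clearly internal examples.

Arginine supplies both. Its uptake stimulates TORC1, and its passage through Can1 favours the conformation that Art1 recognises. That double action would be a confound if the aim were to show that TORC1 alone drives endocytosis, but here the aim is two distinct sets of images. Cycloheximide can also activate TORC1 and drive permeases inward, though it halts translation, which I see no need to accept. Rapamycin acts in the wrong direction.

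The rest of the outline looks compatible with arginine. The cells are wild type, so the transport and ubiquitination machinery should be intact, and complemented auxotrophies mean there are no amino acid supplements to stimulate the controls. The hour in glucose stops new Can1-GFP transcription and lets most protein in transit reach the surface, so fresh synthesis should contribute little internal signal. Any effect of the sugar change is shared by both halves. GFP is fairly resistant to vacuolar proteases, so internalised signal should remain visible within the CMAC stain. Because each cell is labelled by its measured ratio, a few that fail to respond will not be mislabelled by treatment.

I would add L-arginine to 5 mM, from a stock adjusted to pH 6.1, give the other half the same volume of water, and image both after about three hours at 29 °C. I am fairly confident that this will give mostly vacuolar fluorescence in treated cells and mostly surface fluorescence in controls.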